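An immunologist would naturally assume that a stain which detects the protein LRRK2 in human immune cells will detect it in mice. Yet normal mouse cells can look just like cells lacking the gene, probably because they contain less protein. In general, a test adequate for a strong signal can turn "less" into "none".

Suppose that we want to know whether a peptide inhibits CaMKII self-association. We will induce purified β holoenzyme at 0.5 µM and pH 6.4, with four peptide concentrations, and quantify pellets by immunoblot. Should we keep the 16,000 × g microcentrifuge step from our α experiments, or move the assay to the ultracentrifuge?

The spin, like the stain, earned its reputation on the easier target, and β is in the position of the mouse cells. Its clusters largely remain suspended at 16,000 × g, probably because they are smaller or less dense. With hardly any induced pellet to diminish, an effective peptide could be judged useless.

The immunologist can resort to mice that overproduce the protein, but here the test itself can be strengthened. Choose the ultracentrifuge, which resolves β clustering from background. Pre-clear the stock at 100,000 × g for 45 min, and spin the reactions at 100,000 × g for 30 min, both at 4 °C. Include non-induced controls at every peptide concentration, and confirm an induced increase without peptide before scoring inhibition.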